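A platelet spread on glass can lose half its pulling force and keep its usual outline. Mild inhibition of the motor protein myosin barely alters its shape, probably because little motor activity is needed to build a normal-looking cell skeleton.

Prostate cancer cells given an androgen receptor blocker can be just as deceptive. Knocking down the receptor slows their assembly of stress granules, which are clumps of RNA and protein. Under intense chemical stress the lag vanishes, probably because the receptor's help is no longer needed. In each case, a diminished system still meets the assay's small demands.

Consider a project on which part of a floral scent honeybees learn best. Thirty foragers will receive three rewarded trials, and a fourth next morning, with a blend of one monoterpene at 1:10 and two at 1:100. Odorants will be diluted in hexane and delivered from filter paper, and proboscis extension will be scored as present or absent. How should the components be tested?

A graded quantity is to be inferred here from an all-or-none act. Such an act looks the same however far its threshold is exceeded. Memory is the unseen pulling force, extension is the outline, and concentrated odour is the intense stress. Reusing the training solutions would therefore make the components look equally well learnt, probably because even a faint memory then releases the reflex.

Platelets call for a finer measurement, but here, as with the granules, a gentler stimulus serves. Prepare every component at 1:1000 as well as 1:100 and 1:10. That tenfold step below the weakest training level is an empirical figure, and is where only the dominant component should still match the blend. Check that separate bees can learn and discriminate each odorant at 1:1000. Then test from weakest to strongest, shuffling odorants within each dilution and giving a briefly rewarded blend trial between tests.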